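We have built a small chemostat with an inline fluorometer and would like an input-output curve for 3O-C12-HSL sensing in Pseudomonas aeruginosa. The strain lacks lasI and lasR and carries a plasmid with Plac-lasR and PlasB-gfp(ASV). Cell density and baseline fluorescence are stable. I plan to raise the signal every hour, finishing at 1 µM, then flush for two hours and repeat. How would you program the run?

Hold off on programming until you have tested the strain in tubes. In this species, Plac-lasR sometimes provides no measurable receptor function. Incubate your strain and a reporter-carrying ΔlasI strain for six hours with either vehicle or 1 µM signal. Unless yours clearly responds, inoculate with ΔlasI, which keeps its chromosomal receptor. Findings elsewhere are inconsistent, so rely on your own checks.

Hourly steps would blend each dose with its predecessors, since GFP(ASV) can decay with a half-life of about six hours. Wash induced cells into nutrient-free, signal-free buffer and fit F(t) = A·exp(−kt) + background. At growth rate µ, allow several multiples of ln(2)/(k + µ) per step, plus time for medium exchange. Resetting can take over half a day, so begin repeats with uninduced cells.

Set the concentrations from a batch pilot containing vehicle and log-spaced doses from about 1 nM to 10 µM or higher. Sensitivity varies enough that 1 µM could miss the top. Establish the plateau, place most chemostat steps near the observed midpoint, and monitor density for changes in growth.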